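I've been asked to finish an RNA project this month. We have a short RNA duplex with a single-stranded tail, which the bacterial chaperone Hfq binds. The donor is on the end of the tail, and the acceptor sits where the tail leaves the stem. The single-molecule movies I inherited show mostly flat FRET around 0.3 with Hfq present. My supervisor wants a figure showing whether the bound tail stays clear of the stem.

What do these movies tell me? They show that the tail's end seldom nears one spot. The question covers the whole stem, and with transfer falling off as 1/[1 + (r/R0)^6], a visit a few nanometers from that spot could pass for noise.

So my first job is ordering RNA. I'll leave the donor where it is and put acceptors about four and eight base pairs down the stem, then image both alongside the original in the same buffer. I know of this effect only from one DNA complex, and RNA has a different helical shape, so I can't predict which site will respond, if any.

I need RNA-only and Hfq-bound baselines for all three, frames of 100 ms or less, and a few hundred traces each to go through singly. The figure will show the fraction that move and their FRET spread by position. If spikes turn up, I must exclude Hfq coming and going, using washout, a concentration series and competitor RNA. I won't write "stays clear" on the strength of one acceptor.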